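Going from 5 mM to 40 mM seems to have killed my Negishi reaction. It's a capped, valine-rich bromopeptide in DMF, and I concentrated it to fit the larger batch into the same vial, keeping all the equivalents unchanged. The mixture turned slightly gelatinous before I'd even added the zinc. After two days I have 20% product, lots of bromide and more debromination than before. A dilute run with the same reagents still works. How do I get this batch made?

Go back to 5 mM in a larger flask, or split the batch across vials matching your working run. Gelling before zinc addition points to aggregation of the valine-rich peptide, which slows coupling and lets debromination compete.

Recover the stalled material first. Dilute with DMF until the gel disperses, filter off the zinc, rinse well, quench and separate the bromide from the product and debrominated peptide. Dry it thoroughly, dissolve it completely and rerun with fresh catalyst and zinc reagent, under inert gas with vigorous stirring.

If the volume is awkward, test 10 mM on a few milligrams in anhydrous 3:2 DMF/DMSO. DMSO helps dissolve hydrophobic peptides and the palladium coupling tolerates it, though it seems best kept as the minor solvent. Otherwise try DMF with about 0.4 M dry LiCl, or NMP. Let that solution stand for an hour before adding reagents, and scale up only if it stays fluid and couples well.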